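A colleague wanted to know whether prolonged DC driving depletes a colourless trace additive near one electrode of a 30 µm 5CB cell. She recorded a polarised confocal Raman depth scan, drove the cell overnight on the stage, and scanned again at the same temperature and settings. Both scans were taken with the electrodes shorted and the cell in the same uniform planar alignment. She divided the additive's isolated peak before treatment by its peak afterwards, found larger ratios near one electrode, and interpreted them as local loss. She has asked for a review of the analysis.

Her analysis is appropriate. Depth-dependent Raman ratios in a liquid crystal deserve suspicion when one spectrum is taken in the switched state and the other at rest. Reorientation then changes the refractive index, so the two spectra have different focal volumes, and the mismatch varies with depth. Such a comparison needs normalising to a polarisation-insensitive host band, such as 625 cm⁻¹ in 5CB.

Her two scans, though, were both recorded without a field and in the same alignment. The voltage acted only between measurements, and a trace additive has a negligible effect on the index. The light therefore followed the same path on both occasions. Whatever signal is lost at a given depth is lost equally before and after, and the additive's orientation is also unchanged. Her direct ratio cancels both factors, so no correction for switching is needed.

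She can complete the work in the ordinary way.

1. She should match the depth coordinates of the two scans and confirm from the instrument log that laser power and exposure agreed.

2. She should subtract the baseline and integrate the additive band over identical limits in every spectrum.

3. At each depth, she should calculate Q = I_before/I_after. The fraction of additive remaining is 1/Q, and the fraction lost is 1 − 1/Q.

4. She should add the fractional errors of the two areas in quadrature to obtain the fractional error of Q, and use repeat spectra to check that estimate.

5. She should plot the remaining fraction against depth and report depletion wherever it falls below one by more than the uncertainty.

Each point is an average over the focal volume, so a very thin depleted layer will look broader and less depleted than it is. The ratios also do not say whether the additive moved or reacted. Within those ordinary limits, her reading of local loss stands.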